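What does a low reading prove? Microbiologists count bacteria surviving inside macrophages while an antibiotic kills any outside. A strain that often escapes alive dies in the medium, leaving a low count that is wrongly credited to the macrophages' killing power.

Immunologists meet a similar difficulty when they stain chilled mouse abdominal macrophages for the fat transporter CD36. The dimmer subset actually takes up more fat, possibly because it stores transporter internally until warmed. Both measurements cover one location and miss movement across its border.

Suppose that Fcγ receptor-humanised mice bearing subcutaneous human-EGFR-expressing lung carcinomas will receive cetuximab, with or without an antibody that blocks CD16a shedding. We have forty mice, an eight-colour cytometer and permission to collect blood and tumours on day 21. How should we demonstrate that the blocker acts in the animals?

Any stain will show what remains on the cell, whereas the question concerns one way of leaving it. A remainder reports on one exit only if supply and the other exits stay comparable.

Here cleavage corresponds to bacterial killing, the process of interest, and internalisation to the overlooked escape. As with CD36, receptor inside the cell goes unstained. In this model, tumour NK cells and macrophages can show less CD16a under the combination even while it restrains growth, probably because receptor engagement and local cytokines also affect surface levels. Sampling there could condemn a working blocker.

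The remedy here is to change the sampling site. Measure blood NK cells, in which cetuximab lowers CD16a and the blocker prevents the loss. Assign ten mice each to isotype, cetuximab, blocker and combination. Lyse the red cells and stain promptly in the cold, using a CD16 clone confirmed not to compete with the blocker. Calculate the CD16a-positive percentage of live CD45⁺CD3⁻NK1.1⁺ cells. Establish first that cetuximab falls below isotype, and then that the combination exceeds cetuximab.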